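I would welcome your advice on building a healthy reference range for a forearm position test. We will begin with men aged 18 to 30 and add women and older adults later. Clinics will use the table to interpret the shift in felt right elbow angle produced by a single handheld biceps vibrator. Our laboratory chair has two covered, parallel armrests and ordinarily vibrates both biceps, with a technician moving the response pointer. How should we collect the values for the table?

Your reference values need to represent what the clinics will measure, and the chair as it stands would make them too small. In young men, prolonged vibration of both biceps with the forearms hidden, still and parallel gives a right-arm illusion about 2–3° below that from right-sided vibration alone. The technician's pointer offers no protection. Your table would be centred about a fifth too low, making ordinary clinic responses look large.

Here is the plan I recommend.

1. Remount the left armrest so that the forearm points outward, perpendicular to the right, at its present elevation. This is the change that matters most, because it largely removes the left arm's influence when both vibrators run. A small residue is possible, so state the arrangement alongside the table.

2. Agree on settings with the clinics. Forearms inclined 30° above horizontal, with vibration at 70–80 Hz and about 1 mm, are workable.

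3. Record an unvibrated judgement of the right forearm, then another after 30 seconds of continuing vibration. Enter the change as the score.

4. Hold the left arm's posture constant across all reference sessions, so that you never pool scores from the two layouts.

5. Check the new groups when you add them, since the effect is known for the left arm acting on the right in young men. To find out whether the original chair layout matters in women or older adults, test each person in that layout with the left vibrator both on and off, always vibrating the right. Randomise the trials, provide rests, and recruit enough people to tell a shift of about 2° from none.

The clinics can let the unvibrated arm rest alongside, because its posture has little effect on average scores when only the tested arm is vibrated. Have your own armrest remounted before you enrol the first reference volunteer.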